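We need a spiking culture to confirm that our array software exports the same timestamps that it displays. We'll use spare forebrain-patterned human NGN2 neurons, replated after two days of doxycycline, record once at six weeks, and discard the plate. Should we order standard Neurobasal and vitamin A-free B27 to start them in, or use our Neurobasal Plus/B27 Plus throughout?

A plate too young to fire would be the obvious concern, but six weeks is well past the onset at around 17 days.

Your choice does fall at an age when a medium can alter what cells become. Direct replating into Plus shifts these neurons toward posterior fates, possibly via retinoids, which is why forebrain studies should wait a week before using it.

For that shift to mislead you, however, your conclusion would have to depend on regional identity. You are comparing two representations of the same spikes. Your neurons may well turn posterior, but they will still fire, and the timestamps will agree or disagree whatever produced them. Skip the order, replate into the Plus you have, and record as planned.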